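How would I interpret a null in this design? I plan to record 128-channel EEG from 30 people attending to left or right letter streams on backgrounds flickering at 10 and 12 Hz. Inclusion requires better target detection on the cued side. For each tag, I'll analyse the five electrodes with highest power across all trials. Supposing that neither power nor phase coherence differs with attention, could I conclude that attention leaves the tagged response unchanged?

Best answer: Most readers will wonder whether your participants ignored the cue, but your inclusion rule covers that.

The trouble is that your claim covers an entire distributed response, while your evidence comes from its crest. The crest speaks for the rest if conditions differ only in scale. If they differ in extent, it can stay level while outlying regions change considerably.

Your five electrodes will almost certainly be contralateral to their stimulus. With this sort of display, attention can affect power and coherence over the ipsilateral hemisphere, which you wouldn't have examined. (Broadening of the response is a proposed reason, as yet untested.) Selecting across all trials avoids double dipping, but still steers you to the peak. You could say only that you detected no modulation at those five sites, and "unchanged" might be flatly wrong.

Contralateral effects do occur as well, so use a cluster-based permutation test covering both sides. Compute attended minus unattended at every electrode, keeping tags and measures apart. Give each electrode around seven neighbours, including links over the midline. Sum neighbouring t-values that share a sign and pass p < .05. Then randomly sign-flip each person's whole map 1,000 times or more, retaining the biggest absolute sum on each round. A cluster needs to beat the 95th percentile, or the 98.75th after Bonferroni correction for your four tests.

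Your tags are in the alpha band, and spontaneous alpha also shifts with attention, so inspect adjacent frequency bins in any cluster you find. A change in the tagged response should peak sharply at the tag.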